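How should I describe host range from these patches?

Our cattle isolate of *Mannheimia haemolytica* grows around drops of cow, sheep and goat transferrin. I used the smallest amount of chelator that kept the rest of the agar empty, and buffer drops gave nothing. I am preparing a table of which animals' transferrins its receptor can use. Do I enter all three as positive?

Best answer: Patches form whenever enough iron reaches the cells, whether through the receptor or, probably, by escaping from transferrin to other transporters. Empty surrounding agar cannot distinguish those routes.

Before filling in your table, run your isolate and its receptor-null mutant across a chelator series with each transferrin. Score a positive only where the mutant fails and the parent grows strongly. Check several such levels, since severe restriction can also make growth depend on accessory genes. Thresholds from other species may not transfer, so let your mutant set them.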